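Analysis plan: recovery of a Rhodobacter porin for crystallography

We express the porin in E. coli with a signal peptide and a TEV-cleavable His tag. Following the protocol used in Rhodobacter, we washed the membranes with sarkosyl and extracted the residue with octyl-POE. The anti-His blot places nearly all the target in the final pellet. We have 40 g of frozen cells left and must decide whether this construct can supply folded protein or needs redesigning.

The decision will rest on extraction from membranes that have never met sarkosyl. The wash can leave a recombinant porin insoluble in a detergent that would otherwise extract it, even when the same protocol works in the native host. Our pellet therefore does not establish misfolding, and further screening on it may be fruitless.

**Primary comparison.** We will split a small preparation of total membranes, pretreat half with sarkosyl, and extract portions of both halves with octyl-POE, 1% SB3-14 or 5% Elugent. We will blot equivalent amounts of all supernatants and pellets, including the wash. Better recovery from untreated membranes will select direct extraction. Good recovery after sarkosyl will justify keeping the wash. This pilot is needed because the evidence for the effect is narrow and its mechanism is unknown.

**Compatibility.** We will test tag cleavage in each candidate detergent, since SB3-14 can inactivate TEV protease.

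**Preparation, if direct extraction in Elugent is selected.**

1. Homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent with EDTA-free protease inhibitors. Rotate overnight at 4 °C.
2. Centrifuge at 100,000 × g for one hour.
3. Dilute the supernatant fourfold and recirculate it over nickel resin overnight at 4 °C.
4. Wash with buffer containing 0.25% Elugent and 30 mM imidazole, then elute at 250 mM imidazole.
5. Digest with His-tagged TEV overnight at room temperature while dialysing to 10 mM imidazole. Collect the flow-through from a second nickel pass.
6. Exchange into 0.45% (w/v) C8E4 by gel filtration.

The columns will remove the inner membrane proteins that sarkosyl would have cleared.

**Folding assessment.** We will retain the construct if the purified protein has the expected oligomeric state on gel filtration and migrates differently in unheated and boiled gel samples.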